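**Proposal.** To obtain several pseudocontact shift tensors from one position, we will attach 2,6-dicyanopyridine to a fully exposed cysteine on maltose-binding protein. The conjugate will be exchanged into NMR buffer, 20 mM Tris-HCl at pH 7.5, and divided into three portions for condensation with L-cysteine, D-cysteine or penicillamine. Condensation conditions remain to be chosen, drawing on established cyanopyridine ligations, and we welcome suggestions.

**Review.** Access to the attachment site, ordinarily my first question, is answered by its full exposure.

The weaker point is the reliance on precedents whose reactants may be charged differently. Charge can alter both a reaction's speed and its dependence on the medium, possibly through repulsion between the partners.

All three of your aminothiols bear carboxylates. At millimolar levels in this buffer, they would probably leave incomplete sites, yielding no useful tensors and making the position look unsuitable.

Please state that this condensation is much slower than its precedents and requires both salt and concentrated aminothiol. The size of the salt effect may vary, but the full recipe works on a range of proteins. Specify 50 µM conjugate, 0.5 M aminothiol, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, at pH 7.5 and 25 °C for 30 minutes. Postpone the exchange into NMR buffer until each portion has gained 208 Da with cysteine or 264 Da with penicillamine.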